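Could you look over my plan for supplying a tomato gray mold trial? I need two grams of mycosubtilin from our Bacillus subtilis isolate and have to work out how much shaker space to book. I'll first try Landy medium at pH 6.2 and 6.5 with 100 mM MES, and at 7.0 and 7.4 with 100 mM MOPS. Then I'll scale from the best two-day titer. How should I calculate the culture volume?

Replace the MES before you estimate anything, and use 100 mM MOPS throughout. MES holds acidic pH a little better, but it can cost you around five-sixths of your mycosubtilin and hide your best condition. That effect isn't established across strains, so check with paired flasks at 6.5 if you want MES back.

Sample twice daily for three days or longer, since mycosubtilin may peak and fall while surfactin arrives late. Then divide 2,000 mg by the product of your best titer in mg/L and your fractional recovery to get liters.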